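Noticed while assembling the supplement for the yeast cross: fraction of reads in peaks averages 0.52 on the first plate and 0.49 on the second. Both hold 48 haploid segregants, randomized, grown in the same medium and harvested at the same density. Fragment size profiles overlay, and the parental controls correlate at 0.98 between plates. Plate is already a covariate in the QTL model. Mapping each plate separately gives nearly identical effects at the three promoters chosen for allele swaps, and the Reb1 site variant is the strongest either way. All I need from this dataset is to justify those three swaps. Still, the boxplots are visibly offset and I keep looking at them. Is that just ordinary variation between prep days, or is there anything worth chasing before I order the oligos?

That's ordinary variation between preps, so order the oligos. FRiP values of 0.52 and 0.49 are close, and with 48 samples per plate even a small shift looks conspicuous in a boxplot.

Randomization and the plate covariate already deal with the offset, and getting the same effects from each plate separately is just the evidence you need for the three swaps. Keep the boxplots in the supplement, with the per-plate effect estimates beside them so that a reviewer can see it made no difference.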